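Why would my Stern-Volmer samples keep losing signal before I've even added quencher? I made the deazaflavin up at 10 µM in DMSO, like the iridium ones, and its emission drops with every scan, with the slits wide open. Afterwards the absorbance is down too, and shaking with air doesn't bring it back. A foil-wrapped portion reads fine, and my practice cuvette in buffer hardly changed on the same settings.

The excitation beam is most likely driving a reaction between your deazaflavin and the DMSO. Illuminated deazaflavin converts DMSO to dimethyl sulfone and decomposes faster as a result, and your foil and buffer controls point to light and solvent together. The lack of recovery in air fits decomposition, so discard the scanned samples.

- Change the solvent first. Use your buffer, adding acetonitrile if the quencher needs it, and limit DMSO to stock carryover, about 2% or less and equal in every sample.
- Cut the light dose. Narrow the excitation slit to 1 or 2 nm, recover signal with the emission slit, and take short readings at the emission maximum, closing the shutter between them.
- If you must use DMSO, read a fresh sample once for each quencher concentration. A fresh bottle checks for impurities, but won't stop the reaction with DMSO itself.

Before titrating, take ten readings without quencher and look for drift below about 2%, since bleaching would masquerade as quenching. Keep the absorbance at the excitation wavelength around 0.1 or lower, and rerun the iridium in the new solvent if you want a direct comparison, using a water-soluble analogue if needed.

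Bear in mind that deazaflavin emission is singlet fluorescence, whereas iridium emits from its triplet. If you're studying triplet energy transfer, a flat plot won't rule it out, and transient absorption is the better measurement.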